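A biologist sequencing a gland naturally assumes that the most abundant transcripts encode its main secreted peptides. Yet for some genes, most reads lie in a long untranslated tail, for reasons unknown. Counting the whole transcript then promotes a peptide that is barely made.

An environmental chemist may equally assume that carbon disappearing from solution has been consumed by sludge microbes. Some can disappear without being metabolised, probably by sticking to surfaces, and oxygen uptake exposes the gap. The mechanisms differ, but each total contains more than its label admits.

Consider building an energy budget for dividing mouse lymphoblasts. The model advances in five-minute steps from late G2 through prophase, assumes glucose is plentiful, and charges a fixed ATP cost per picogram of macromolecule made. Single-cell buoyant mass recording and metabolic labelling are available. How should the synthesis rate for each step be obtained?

Buoyant mass gain is the inclusive total here, and macromolecules correspond to the coding reads or the respired carbon. Solutes gained during mitotic swelling, possibly ions, supply the unwanted remainder. Pricing them as polymer would overcharge prophase for biosynthesis.

Swelling can account for the early-mitotic rise in slope even when translation rises with it. A mass trace cannot be sorted afterwards as reads can, so a second measurement is needed. Weigh cells in the exchange inhibitor EIPA, starting at 10 µM one to four hours before mitosis, alongside vehicle controls. Establish that swelling is suppressed while G2 growth continues normally. Compare ten-minute O-propargyl-puromycin pulses between the arms, and give the model the inhibited rates, converted from buoyant to dry mass, only if translation is unaffected.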